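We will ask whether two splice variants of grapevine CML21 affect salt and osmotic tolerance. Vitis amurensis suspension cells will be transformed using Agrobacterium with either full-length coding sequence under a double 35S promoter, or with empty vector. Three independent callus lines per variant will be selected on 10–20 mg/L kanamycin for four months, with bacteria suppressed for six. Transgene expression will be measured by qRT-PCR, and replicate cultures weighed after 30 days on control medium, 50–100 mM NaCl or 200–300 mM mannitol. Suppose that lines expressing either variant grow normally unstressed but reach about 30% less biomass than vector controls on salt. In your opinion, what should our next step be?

Kanamycin selection is cleanest when it yields a plant or clone from one cell, whereas your calli come from aggregates and may remain mosaic. However, grapevine is generally kanamycin-sensitive, so four months at this dose is reasonable. Surviving untransformed cells would mostly dilute a phenotype, and would hardly create the same salt-specific deficit across six independent lines.

A strong transgene could also silence native CML21. To explain your result, that would have to happen substantially and consistently across both constructs. Such silencing usually varies between lines and suppresses the transgene too, so good transgene expression would make it unlikely. Primers in the native untranslated regions can check this using your existing cDNA.

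With expression confirmed, I would accept that overexpressing either variant reduces salt tolerance in these cultures, and next ask whether the effect is ionic or osmotic. Start with the data you will already have: 100 mM NaCl is roughly iso-osmotic with 200 mM mannitol. Compare each line's growth relative to its unstressed control. A similar deficit on both suggests osmotic sensitivity, while a deficit only on salt calls for measuring cellular sodium, potassium and chloride. Establishing the native gene's role would then require knockdown or knockout.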